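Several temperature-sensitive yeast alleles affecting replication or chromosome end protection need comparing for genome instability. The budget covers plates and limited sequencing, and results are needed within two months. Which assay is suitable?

I'd use a CAN1 fluctuation assay, which is cheap, detects many kinds of mutation and takes about a week per round. Because native CAN1 is only about 33 kb from a telomere, capping mutants may raise its rate locally even when they grow normally, so also measure an internal reporter, such as URA3 in the middle of a long arm, on 5-FOA. Keep it well over 100 kb from the end, since resection can leave highly mutable single-stranded DNA 70 kb or more inward in a minority of cells, and the reach may vary by allele. Check your background first, since standard W303 is can1-100.

Grow 12 to 24 cultures of 1 mL per strain from about 1,000 cells, at 23°C and at a shared semipermissive temperature chosen by spot tests. Include wild type at both. Plate about 10 to 50 million cells on arginine-free medium with 60 mg/L canavanine, more on 1 g/L 5-FOA, and dilutions on YPD for viable counts. Incubate all plates at 23°C, then calculate rates and confidence intervals with rSalvador or FluCalc.

Allow three weeks for strains and pilots, three for duplicate assays, and two for sequencing about 24 independent mutants from wild type and the most interesting alleles.

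If rearrangements are your main concern, use the chromosome V assay selecting simultaneous loss of CAN1 and a neighboring URA3, although its very low wild-type rate demands much larger cultures. For whole-chromosome loss, colony sectoring is the better inexpensive choice.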